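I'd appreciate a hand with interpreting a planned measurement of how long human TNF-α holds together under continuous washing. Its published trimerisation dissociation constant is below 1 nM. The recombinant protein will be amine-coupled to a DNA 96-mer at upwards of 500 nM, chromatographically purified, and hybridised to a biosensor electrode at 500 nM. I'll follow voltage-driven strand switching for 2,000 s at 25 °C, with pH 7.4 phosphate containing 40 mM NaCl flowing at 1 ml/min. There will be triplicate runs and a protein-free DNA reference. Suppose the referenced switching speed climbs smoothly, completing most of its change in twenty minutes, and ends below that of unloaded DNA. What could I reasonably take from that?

Let's start with what sets the speed. Protein adds drag to the DNA, so faster switching means a shrinking load. If a trimer is tethered through one subunit, the other two can wash away while the covalently attached one remains. At 1 ml/min there is little chance of rebinding, so even a subnanomolar trimer can come apart. Tight equilibrium binding doesn't require a long lifetime.

Could we have lost the trimers before recording? Coupling and hybridisation happen at 500 nM or more, hundreds of times the quoted dissociation constant, where trimers are strongly favoured. Chromatography would have to dilute them enormously to change that, and they could reassemble at 500 nM anyway. A surface that began as monomers would also have no subunits left to shed, so it wouldn't explain our rise.

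Could we instead be losing whole conjugates? A long DNA duplex should be stable for 2,000 s at 25 °C in this salt, and the reference accounts for shared drift. Levelling off below the speed of unloaded DNA also fits protein remaining attached.

We can reasonably read this as TNF-α trimers dissociating under washout, most likely leaving tethered monomers. If “most” means 85–95% in 1,200 s, the apparent rate is roughly 0.002 per second, with a half-life of about five to seven minutes. That describes the conjugate in this buffer, without giving an equilibrium constant or resolving a dimer intermediate. Flowing free TNF-α back over the surface should slow switching again as trimers rebuild.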